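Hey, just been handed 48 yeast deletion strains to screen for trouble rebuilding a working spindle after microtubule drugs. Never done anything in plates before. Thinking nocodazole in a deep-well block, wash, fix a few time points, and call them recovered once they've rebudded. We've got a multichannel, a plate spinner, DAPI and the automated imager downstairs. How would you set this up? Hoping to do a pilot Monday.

The block will work, but score nuclear division by DAPI as your main readout. Rebudding can mislead, because checkpoint mutants and cells that slip out of arrest rebud without a working spindle. Call a cell divided when it has two separated DNA masses, one in the mother and one in the bud.

For Monday, use wild type, a mad2 deletion if available as a failed-arrest control, and three or four of your strains, all in duplicate with DMSO-only wells. Streak them now and start overnights on Sunday. Dilute to an OD600 of about 0.1 in 1 ml YPD per 2 ml well, and shake fast under a breathable seal at 30°C for three hours. Add nocodazole to 15 µg/ml with 1% final DMSO for two hours, and check that roughly 90% of wild-type cells are large-budded.

Washing is the step most likely to let you down. Spin for two minutes at about 2,000 g and wash three times with 1 ml warm YPD, then move to a fresh block. Take 100 µl at 0, 20, 40, 60, 90 and 120 minutes into plates preloaded with 230 µl ethanol. After at least 30 minutes, wash in PBS, stain with DAPI at about 0.5 µg/ml, and spin onto a glass-bottom plate coated with concanavalin A. Try two cell densities, image at 40x or higher, and score 200 cells per well. Ask downstairs beforehand which plates the imager takes.

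Plot the fraction still large-budded with one nucleus alongside the fraction divided, and use the pilot to choose three or four time points. For the full screen, run 24 strains per block with their DMSO controls and scattered wild types, then repeat on another day. Flag strains that never arrested separately.

Confirm hits with tubulin staining or GFP-Tub1, since delayed division can also reflect attachment or checkpoint silencing defects. Timely division doesn't prove that every chromosome reattached, because even wild-type cells often slip past the checkpoint after washout. If accuracy matters, follow up with a GFP-marked chromosome and compare missegregation with identically treated wild type. If plate washing proves unreliable, spot everything on benomyl and test the sensitive strains in tubes.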